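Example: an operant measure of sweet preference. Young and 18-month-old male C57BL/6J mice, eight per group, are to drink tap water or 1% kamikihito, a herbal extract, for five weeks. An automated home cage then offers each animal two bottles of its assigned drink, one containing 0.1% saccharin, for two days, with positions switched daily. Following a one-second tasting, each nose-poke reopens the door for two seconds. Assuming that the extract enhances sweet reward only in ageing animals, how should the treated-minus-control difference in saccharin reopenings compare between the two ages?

I picture a treated mouse approaching the door after five weeks of drinking the same herbal liquid. It is in its home cage, with no transfer just before each choice, and it is still taking the extract, so there is no washout. It tastes for a second, the door closes, and it pokes again if another two seconds seem worthwhile. That should reflect its current appetite for the drink.

My first concern is that it tastes saccharin against a herbal background, whereas a control tastes it against water. The extract could mask sweetness, or saccharin could soften an unpleasant note. But the flavour is thoroughly familiar and is in both bottles, so the mouse is still choosing added sweetness over its usual drink. Young treated mice meet the same mixture, so a shared flavour effect should largely drop out of the comparison between ages. To create or erase an age-specific effect, the flavour would have to alter saccharin's appeal substantially differently in old mice. That is possible, but nothing here points to it, and 0.1% saccharin is strongly attractive to this strain.

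I also wonder whether an old mouse is too slow for the task, or gets lost when the bottles switch. A nose-poke takes little effort, the opening taste tells it which drink is there, and it has a full day in each position. Old mice may poke less overall, but their controls are equally old. Reopenings at the unsweetened bottle would reveal any general rise in thirst or activity.

Under the stated assumption, I expect the treated-minus-control difference in saccharin reopenings to be positive in the 18-month-old mice and near zero in the young ones. The result should appear as an age-by-treatment interaction, with the extra responding concentrated on the saccharin bottle.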